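Can identical conditions give different answers from the same organism? Yeast raised on ethanol drives its ADH2 promoter strongly. Yeast that turns to ethanol after exhausting glucose in minimal medium drives it weakly, possibly because its capacity to make protein is by then limited.

Mice of the C57BL/6J strain learn to fear a tone more readily after watching others receive shocks with it. House the watchers alone from a day beforehand, and their later learning weakens, for unknown reasons. The mechanisms may be unrelated, but both results depend on the route into the test.

Here is a request that you might bring to our facility.

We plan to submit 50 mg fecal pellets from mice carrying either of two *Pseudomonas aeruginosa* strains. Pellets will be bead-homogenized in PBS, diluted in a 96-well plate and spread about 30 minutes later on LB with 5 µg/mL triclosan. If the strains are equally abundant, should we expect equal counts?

Again, something comes between normal life and the measurement. The buffer takes the place of glucose exhaustion or isolation, and growth under selection is the ability at risk. Counts may run low, and unequal losses would look like unequal colonization.

Do not expect equality. This exposure to PBS can leave *P. aeruginosa* viable but unable to form colonies on LB-triclosan, through an unknown mechanism. Though evidence from feces is thin, one strain may be undercounted up to twentyfold while another is unaffected. Density seems to matter too, so neither matched handling nor a correction factor will rescue the comparison.

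Request Vogel–Bonner minimal agar without triclosan. Homogenize each weighed pellet in 1 mL, dilute 20 µL into 180 µL serially, and include uninoculated feces to check background. If you need triclosan, replace all PBS with cool LB broth and validate recovery from feces first.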